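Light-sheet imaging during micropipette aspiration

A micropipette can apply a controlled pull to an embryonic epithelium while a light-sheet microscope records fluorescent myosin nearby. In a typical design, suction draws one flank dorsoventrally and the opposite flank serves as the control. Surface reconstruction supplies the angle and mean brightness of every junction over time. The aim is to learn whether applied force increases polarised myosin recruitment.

Suction can rotate already enriched junctions dorsoventrally, raising any score tied to that axis without recruiting myosin. Instead, fit each cell's junction intensities to I(θ) = m + a·cos2θ + b·sin2θ, with θ taken from the anteroposterior axis. Compute A = √(a² + b²) cell by cell, then average. Judge recruitment from A and dA/dt, and alignment separately from |½·atan2(−b, −a)|. A difference confined to the axial score and the angle suggests reorientation. Because evidence for force-induced recruitment is conflicting, compare both readouts between flanks across your own embryos.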